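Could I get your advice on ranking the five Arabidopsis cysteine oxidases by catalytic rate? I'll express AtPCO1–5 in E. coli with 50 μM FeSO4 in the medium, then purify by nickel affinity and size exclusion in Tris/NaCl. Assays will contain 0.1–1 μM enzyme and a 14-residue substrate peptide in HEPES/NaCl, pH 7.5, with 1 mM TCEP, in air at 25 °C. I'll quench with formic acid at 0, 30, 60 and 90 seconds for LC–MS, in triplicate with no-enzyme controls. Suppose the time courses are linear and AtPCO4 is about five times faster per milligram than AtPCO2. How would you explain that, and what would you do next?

A rate per milligram combines turnover per active site with the fraction of protein that is active. These enzymes have similar masses, but each needs a ferrous ion, and your procedure does nothing to secure that after harvest.

The 50 μM iron in the medium exceeds the roughly 0.3–2 μM enzyme that a typical culture might yield, but supply doesn't guarantee loading. Iron can dissociate, oxidise or be replaced by nickel or zinc during expression and hours of aerobic purification. Your assay adds none back, and TCEP, although it keeps the peptide thiol reduced, cannot fill an empty site. Occupancies of a few tens of percent or less are quite plausible for such preparations. Just 50% against 10% would produce your entire fivefold difference with identical catalytic rates. Those time courses would still be linear, and no-enzyme controls would reveal nothing.

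Oxygen or peptide could also run out. Air-saturated buffer holds about 250 μM oxygen, and 1 μM enzyme turning over twice per second would consume 180 μM in 90 seconds. At 0.1 μM it would consume only 18 μM. Your linear traces argue against serious depletion, although differing substrate affinities could still contribute to the ranking.

I would conclude that the AtPCO4 preparation is five times more active under these conditions, with the intrinsic ranking still open. AtPCO4 may really be faster, but unequal ferrous iron loading could explain much or all of the gap. Next, measure iron, nickel and zinc per protein by ICP-MS, remembering that total iron includes inactive ferric iron. Re-assay all five after preincubation with roughly 5–50 μM fresh Fe(II) and 1 mM ascorbate, titrating each to a plateau with matching no-enzyme controls. If wrong metals persist, strip and reconstitute, or use a Strep tag. Then vary peptide and oxygen and compare turnover per loaded site. A gap that survives supports a real catalytic difference.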